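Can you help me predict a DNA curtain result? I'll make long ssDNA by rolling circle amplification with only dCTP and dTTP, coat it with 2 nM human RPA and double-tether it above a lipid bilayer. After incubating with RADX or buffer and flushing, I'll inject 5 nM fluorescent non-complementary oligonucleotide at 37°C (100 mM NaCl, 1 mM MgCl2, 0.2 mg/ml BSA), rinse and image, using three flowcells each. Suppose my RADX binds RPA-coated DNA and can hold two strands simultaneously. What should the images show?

Single-stranded curtains rely on RPA binding well and holding the DNA in an extended, accessible form. A strand containing only C and T suits this, because RPA favours pyrimidines and the strand cannot form Watson–Crick hairpins. C-rich sequences can fold into i-motifs, but these should be negligible at 37°C under an RPA coat, assuming the usual neutral or slightly alkaline buffer.

The oligonucleotide might also stick without RADX, through chance pairing or capture by RPA. To mimic bridging, that binding would have to be frequent and survive rinsing. A non-complementary probe offers only short, unstable matches, while the high-affinity sites of bound RPA are largely occupied by the long strand and free RPA has been flushed out. Occasional capture is plausible, and the buffer flowcells measure it directly.

The RADX flowcells should therefore show fluorescent puncta along the tethered strands that persist after rinsing, possibly merging into lines where coverage is high. Double tethering should keep most strands extended despite any local compaction. Buffer flowcells should be largely dark, with only sporadic spots. That difference would indicate RADX-dependent capture of a second strand without base pairing.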